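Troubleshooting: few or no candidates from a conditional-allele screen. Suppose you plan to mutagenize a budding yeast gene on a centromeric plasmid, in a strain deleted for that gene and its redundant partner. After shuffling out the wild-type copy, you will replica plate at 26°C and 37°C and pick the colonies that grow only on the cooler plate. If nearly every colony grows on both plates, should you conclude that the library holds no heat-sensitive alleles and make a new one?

Growth on both plates can arise in two ways. The allele may be healthy, or it may fail at a temperature between the two that you tested. The second happens in BY4741/2 yeast deleted for BOI1 and BOI2, where some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. A screen at 26°C and 37°C throws these away as healthy, because it assumes that the hotter plate catches everything a milder one would.

If your gene is full-length BOI1, rescreen the library you have.

1. Keep the mutagenized gene on its centromeric plasmid, and shuffle out the covering copy at 26°C.
2. Replica plate at 26°C and 35°C, checking the actual temperature where the plates sit. This change of temperature is the step that matters most.
3. Score after two days. Keep every colony that grows at 26°C and fails at 35°C, even if it also grows at 37°C.
4. To characterize a candidate, spot identical serial dilutions of it and its parent on matched plates. Incubate one at a measured 35°C and the other at a measured 37°C for two days. The response is reversed if the mutant grows clearly better at 37°C while the parent grows well at both.
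5. Maintain the candidates at 26°C and leave the alleles on the plasmid, since attempts to integrate them fail.

For other genes this reversal is not established, and a 37°C screen remains a reasonable start when any usable allele will do. It yields mutants even for the close paralog BOI2. Its limit is that it cannot reveal an allele that grows at 37°C, so your plates say nothing direct about 35°C. Whichever gene you are screening, assign each mutant a restrictive temperature at which you have actually seen it fail, and for full-length BOI1 run the screen at 35°C.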